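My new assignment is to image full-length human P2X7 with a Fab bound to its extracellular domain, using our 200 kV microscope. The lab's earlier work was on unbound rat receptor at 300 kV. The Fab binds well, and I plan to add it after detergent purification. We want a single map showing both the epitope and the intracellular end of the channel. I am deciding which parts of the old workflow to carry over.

The Fab and the microscope are the conspicuous changes, but the switch from rat to human is what determines my extraction. The human protein needs more cholesteryl hemisuccinate (CHS), however I image it. With the rat recipe's 8 mM, I might resolve the epitope and helices, miss the cytoplasmic domains, and wrongly blame the lower voltage.

So I will solubilize at 17 mM CHS and 40 mM dodecyl maltoside (DDM). My 40 mL batch requires 413 mg CHS Tris salt and 817 mg DDM, sonicated into solution beforehand. After that, I can drop to 1 mM DDM and 0.2 mM CHS on the affinity resin, then to 0.5 mM DDM for gel filtration, and add the Fab.

Good Fab density will tell me little about the opposite end of the receptor. I will therefore use an early 3D classification to count particles with the cap, anchor and ballast present. If few have them and the protein is uncleaved, CHS is the first thing I will revisit, as 17 mM is a practical starting point without an established optimum.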